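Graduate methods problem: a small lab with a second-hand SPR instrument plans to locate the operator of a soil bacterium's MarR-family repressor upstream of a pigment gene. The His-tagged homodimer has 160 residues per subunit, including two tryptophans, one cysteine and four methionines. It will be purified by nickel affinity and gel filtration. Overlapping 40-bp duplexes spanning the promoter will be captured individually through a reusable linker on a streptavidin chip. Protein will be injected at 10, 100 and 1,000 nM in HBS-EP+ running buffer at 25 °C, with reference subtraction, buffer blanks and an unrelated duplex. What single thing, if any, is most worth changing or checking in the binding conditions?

We start with what the buffer supplies: HEPES at pH 7.4, 150 mM NaCl, EDTA and surfactant. That is a reasonable setting for specific DNA binding at 25 °C. Our hundredfold concentration range should catch a typical repressor, and the unrelated duplex will expose general stickiness at 1,000 nM. A dimer of nearly 40 kDa gives ample signal on a 40-bp duplex, and mass transport matters little when we only want to locate a site. So we should ask whether the protein will arrive in its DNA-binding form.

Could it need a ligand? Most MarR proteins bind DNA without their effector and release it when the effector binds, so omitting the pigment is sensible. EDTA could disable a zinc-dependent member, but those are a minority, and nothing here points to one. The tryptophans and methionines are unremarkable.

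The cysteine deserves more thought. One per subunit gives us two per dimer, and several MarR regulators use cysteine oxidation to switch off DNA binding. Our protein comes from a reducing cytoplasm, then passes through a nickel column and sits in aerated buffer with no stated reductant. Polysorbate surfactant can also accumulate peroxides. A disulfide within the dimer, or another thiol modification, could leave gel filtration looking normal while weakening binding to every fragment. Our blanks and unrelated duplex are all negative controls, so we could wrongly conclude that the promoter contains no operator.

We cannot tell from composition whether this cysteine is regulatory, so that part is a guess, but oxidation is a credible route to a false negative and is cheap to prevent. We should therefore keep the protein reduced, using about 1 mM fresh DTT from purification onwards and matching it in the samples and running buffer. The rest can stay as planned.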